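A biophysicist choosing the Y512A mutant of the CLC-0 chloride channel expects its slow gate to stay open, leaving only fast gating in the record. In fact the slow gate still closes often, dragging down the apparent open probability. Disabling a process seldom deletes it, and its remnant gets ascribed to something else.

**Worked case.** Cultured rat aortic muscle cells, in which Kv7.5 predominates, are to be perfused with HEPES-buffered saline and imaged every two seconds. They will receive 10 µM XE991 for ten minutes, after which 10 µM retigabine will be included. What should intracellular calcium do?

Predicting no response to the opener would likewise equate hindered with absent. XE991 takes the mutation's place, and spared channels that of the still-working gate. Because retigabine enhances those channels, an on-target response could be mistaken for an off-target one.

Kv7.5-containing channels can keep roughly half their current at this dose, so doubling it restores baseline, and greater enhancement overshoots. Kv7.4, by contrast, is barely rescued. Calcium may therefore oscillate in XE991 and settle when retigabine arrives. As laboratories report differing outcomes, verify the prediction. Measure the unblocked fraction by voltage clamp, and record voltage alongside calcium. Rescue through Kv7 should repolarize the cells as spiking stops, and should fade as block approaches completion.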